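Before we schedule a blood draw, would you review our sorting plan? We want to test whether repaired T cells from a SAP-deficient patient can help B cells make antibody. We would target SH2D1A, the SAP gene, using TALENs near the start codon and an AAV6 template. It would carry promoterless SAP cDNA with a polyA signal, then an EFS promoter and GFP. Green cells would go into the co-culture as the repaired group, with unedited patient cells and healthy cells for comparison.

Rebuild the template before you draw blood. With the one you describe, about half of a SAP-deficient patient's T cells become green, but SAP is not restored. Your repaired group would still lack the protein, and poor antibody production could persuade you that repair doesn't help.

Remove the EFS promoter and make GFP depend on the same transcript as SAP. Between 850 bp homology arms, place codon-optimised cDNA lacking its stop codon, a P2A peptide, GFP, the WPRE expression element and an SV40 polyA. P2A yields the two proteins separately, and the cassette should contain no internal promoter.

Keep your TALENs and AAV6. In patient T cells, this combination brings SAP to normal levels in nearly half the cells, and the green fraction matches the fraction with SAP. Plan your starting numbers around that yield, allowing for sorting losses.

About five days after editing, stain an aliquot for SAP beside your unedited and healthy controls to document the repair. Sort the live green cells from the remainder and use them in the co-culture.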